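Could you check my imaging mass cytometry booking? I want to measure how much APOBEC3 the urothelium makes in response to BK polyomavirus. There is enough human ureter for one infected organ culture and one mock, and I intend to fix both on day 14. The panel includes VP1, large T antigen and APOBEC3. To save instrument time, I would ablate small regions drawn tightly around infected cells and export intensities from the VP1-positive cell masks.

Move fixation to about day 21 and draw larger regions. On day 14 you would get plenty of viral signal and a nearly empty APOBEC3 channel. A week later, APOBEC3 is widespread around infected cells being pushed out of the surface, but mostly in cells lacking viral proteins, which your masks would discard.

Locate extruding VP1-positive cells on an adjacent section, then ablate those areas together with the surrounding urothelium. Segment every cell, and export APOBEC3 separately for infected cells, their antigen-negative neighbours and mock urothelium. Push the booking back a week.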